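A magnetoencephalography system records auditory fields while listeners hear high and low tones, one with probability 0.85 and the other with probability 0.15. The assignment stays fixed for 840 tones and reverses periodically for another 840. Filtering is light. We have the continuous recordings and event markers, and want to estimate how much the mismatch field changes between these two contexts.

Require only two identical predecessors for deviants, and use third tones as standards.

To see why, note that k repeats followed by a change occur about N(pᵏq + qᵏp) times among N tones with probabilities p and q. Here, the customary five yields 56 per context, whereas two yields 107.

The context effect combines four averages of n trials with noise σ. Their variances add, giving error 2σ/√n, twice that of the overall mismatch. Five can therefore reveal the mismatch yet miss its smaller modulation. Two cuts error by almost 30%. Evidence is limited to EEG, so compare both rules' intervals.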